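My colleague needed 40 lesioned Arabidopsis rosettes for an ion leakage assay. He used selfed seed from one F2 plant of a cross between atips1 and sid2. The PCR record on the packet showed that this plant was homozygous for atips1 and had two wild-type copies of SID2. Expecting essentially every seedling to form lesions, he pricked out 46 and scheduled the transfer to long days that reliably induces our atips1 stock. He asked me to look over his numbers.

The usual approach is to predict lesions on the assumption that sid2 is recessive, and its flaw is that one defective SID2 copy can prevent lesions in atips1. Selfing an atips1 plant heterozygous for sid2 gives only about a quarter lesioned offspring, so anyone expecting three quarters gets about a third of the material they planned for.

That shortfall requires a sid2 allele in the family. This packet came from a plant with two wild-type copies, so the allele was left behind in the previous generation. Every seedling is homozygous for atips1 and has fully functional SID2. With no suppressor segregating, its dominance has no bearing on the count.

His expectation is therefore right, and 46 established seedlings leave six spares for ordinary losses. He has no reason to enlarge the population or genotype each rosette. I told him to go ahead, keeping to our normal light level and age at transfer, since atips1 plants induced later form fewer lesions.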